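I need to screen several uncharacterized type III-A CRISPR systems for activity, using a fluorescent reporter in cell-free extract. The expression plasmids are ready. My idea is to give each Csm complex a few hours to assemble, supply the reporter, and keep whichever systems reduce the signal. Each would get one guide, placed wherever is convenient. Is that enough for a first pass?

You could end up discarding active systems. Although advance expression makes Cascade repress more strongly, it can wipe out the effect of Csm, so begin with reporter and all other plasmids added together. Give each system several targets early in the transcript, because a late one may fail despite a functional complex. Score endpoints as (targeting − blank)/(nontargeting − blank), blanking with mix alone, and regard values near one as undecided. This guidance is provisional. Allow assembly time only after checking both schedules with a working guide and their own nontargeting controls.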